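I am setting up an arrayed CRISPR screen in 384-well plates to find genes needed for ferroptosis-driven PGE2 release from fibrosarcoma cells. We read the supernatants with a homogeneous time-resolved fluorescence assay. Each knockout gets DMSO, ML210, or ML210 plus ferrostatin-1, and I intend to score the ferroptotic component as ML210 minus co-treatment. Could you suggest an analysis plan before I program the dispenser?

Change the dispensing layout first. Your subtraction credits ferroptosis with everything ferrostatin-1 removes, yet the compound can also remove part of a healthy cell's prostaglandin output. A knockout that merely alters everyday synthesis could become a top hit, even with co-treatment sitting exactly at the DMSO level.

1. Give control guides and knockouts four treatments: DMSO (V), ML210 (I), ferrostatin-1 by itself (F), and both (IF). Reserve cell-free wells (M) on every plate, with equal serum and incubation. Image the cells for number and death.

2. Pilot this with control guides, converting fluorescence to concentration with a standard curve. F/V tells you how much resting output survives the inhibitor, which cannot be assumed for your line. If it is essentially one, ordinary rescue logic applies to those cells. If F is too low to quantify, adjust the cell density or sample dilution.

3. Replace your score with S = log(I/V) − log(IF/F). This is the interaction tested by a two-way ANOVA on log concentrations. Proceed if the controls show S clearly above zero and IF/F near one. With S around zero, the assay has not established a ferroptosis-dependent signal to screen.

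4. Look for knockouts that reduce S relative to control guides by lowering I/V. Keep confidence intervals and raw concentrations beside the scores.

5. Label a signal as release only where I is greater than M and V alike. Otherwise, you may be ranking how many cells remain to consume the medium's oxylipins.

6. Retest hits by measuring PGE2 with a different inducer and with FSP1 overexpression, including uninduced overexpressing wells. Use TNF-free triggers of other death pathways for any claim of specificity.

Describe the hits cautiously, because neither chemical nor genetic rescue here separates a need for peroxidation from a need for death.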